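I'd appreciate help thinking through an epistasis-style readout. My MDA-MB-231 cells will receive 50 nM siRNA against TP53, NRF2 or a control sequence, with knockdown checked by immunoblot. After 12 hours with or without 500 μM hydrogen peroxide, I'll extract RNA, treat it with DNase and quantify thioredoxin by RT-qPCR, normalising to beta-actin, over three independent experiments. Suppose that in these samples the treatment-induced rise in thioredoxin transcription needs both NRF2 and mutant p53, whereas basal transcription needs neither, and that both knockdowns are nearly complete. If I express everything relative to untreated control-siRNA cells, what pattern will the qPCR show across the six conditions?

Let's start with what relative qPCR assumes. It works best on intact RNA from healthy cells with a steady reference gene, and it measures accumulated transcript. Do our cells qualify? Peroxide at 500 μM can stress them, but it is largely consumed within the first hours. To fake a twofold induction, beta-actin would have to halve relative to other transcripts. That is unlikely in a surviving monolayer, and we would see it as a one-cycle shift at equal RNA input. Thioredoxin mRNA is fairly stable, which may blunt the rise, but twelve hours allows accumulation.

Might another oxidant activate NRF2 differently? It might, but that only limits how far we generalise, since we have stipulated the dependence for these peroxide-treated samples.

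So we expect all three untreated conditions to sit near 1, because basal transcription needs neither factor. Treated control-siRNA cells will rise above 1, by an amount we cannot specify from this information. Treated TP53-siRNA and treated NRF2-siRNA cells will both stay near 1, perhaps slightly higher from residual protein. That gives five bars at baseline and one raised, showing that both factors are required without placing either upstream.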